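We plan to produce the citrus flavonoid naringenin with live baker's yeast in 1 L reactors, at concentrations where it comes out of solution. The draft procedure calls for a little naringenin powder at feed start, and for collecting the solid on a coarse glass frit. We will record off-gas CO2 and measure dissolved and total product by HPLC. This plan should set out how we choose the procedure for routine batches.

**Rationale.** It would be natural to accept the powder if it flattens the dissolved-product curve. In a live culture with a precipitating product, however, seeding can remove a supersaturation spike while leaving respiration and titer unimproved and making the broth harder to filter. The evidence is slight and comes from another organism and product, so we will test it in yeast, with filtration as the primary outcome.

**Procedure.**

1. Run seeded and unseeded cultures together, using the same inoculum, medium and feed. Record the mass of seeds and when they are added.
2. Follow CO2 in both. Assess any dip directly from that trace, since a smooth dissolved-product curve does not show that the cells are respiring normally.
3. Measure dissolved product in clarified samples, and total product in whole broth diluted in a solvent that fully dissolves naringenin. Calculate the titer as (total product mass − seed mass) / broth volume, so that added powder is not counted as production.
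4. Harvest both cultures together once total product levels off.
5. Immediately pass equal, well-mixed volumes through identical clean frits under the same vacuum, and time each. Do not store either sample. Stored broth can filter poorly, and a difference in age would confuse the comparison.

**Decision rules.**

- If only the seeded broth is slow, we will omit the powder.
- If both filter well, we will keep the powder only if it raises the titer.
- If both clog, we will test an earlier harvest or another separation method, such as centrifugation.

**Reporting and default.** We will report filtration time beside titer for each culture, and the disappearance of a spike will not count as grounds for seeding. If the paired cultures cannot be run, routine batches will be left to precipitate by themselves and will be filtered fresh.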